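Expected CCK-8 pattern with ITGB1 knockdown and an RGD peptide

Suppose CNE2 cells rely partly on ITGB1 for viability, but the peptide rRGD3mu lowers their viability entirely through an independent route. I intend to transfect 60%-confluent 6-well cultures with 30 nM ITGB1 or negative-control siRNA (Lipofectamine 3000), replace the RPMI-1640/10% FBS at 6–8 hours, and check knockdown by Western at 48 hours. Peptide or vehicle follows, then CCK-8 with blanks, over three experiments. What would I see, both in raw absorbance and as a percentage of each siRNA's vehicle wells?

A transfected cell takes up siRNA within hours, then loses ITGB1 gradually as existing protein turns over. By 48 hours it has had about 40 hours to recover from the lipid and should be well depleted. Could it regain ITGB1 before the reading? Silencing in dividing cells usually lasts roughly four to six days, and mature integrin takes time to rebuild, so a further 24 to 48 hours with peptide should fall within that window.

The cell will probably also be crowded by 48 hours, and I assume it is then trypsinised and reseeded into 96-well plates. With less ITGB1 it may attach more slowly, so early washing could remove it or select its better-attached neighbours. Serum vitronectin offers attachment through αv integrins, however, and overnight settling should keep selection modest. Any loss shared by peptide and vehicle wells cancels on normalisation. Once reseeded below confluence, the cell meets the peptide, which by your premise harms it to the same degree whatever its ITGB1 level. Each effect therefore leaves a fixed fraction of the signal, and those fractions multiply.

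In blank-subtracted absorbance, expect control siRNA with vehicle to be highest, each single treatment lower, and the combination lowest. As a rough illustration, if knockdown leaves 70% and peptide leaves 50%, control wells would fall from 1.00 to 0.50 and knockdown wells from 0.70 to 0.35. As a percentage of each siRNA's own vehicle, both are 50%, so the normalised dose curves should roughly overlap, with similar IC50 values. The smaller absolute drop after knockdown, 0.35 against 0.50, just reflects the lower starting point and is not protection. If the peptide acted through ITGB1, you would instead expect the knockdown percentage to move towards 100%.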